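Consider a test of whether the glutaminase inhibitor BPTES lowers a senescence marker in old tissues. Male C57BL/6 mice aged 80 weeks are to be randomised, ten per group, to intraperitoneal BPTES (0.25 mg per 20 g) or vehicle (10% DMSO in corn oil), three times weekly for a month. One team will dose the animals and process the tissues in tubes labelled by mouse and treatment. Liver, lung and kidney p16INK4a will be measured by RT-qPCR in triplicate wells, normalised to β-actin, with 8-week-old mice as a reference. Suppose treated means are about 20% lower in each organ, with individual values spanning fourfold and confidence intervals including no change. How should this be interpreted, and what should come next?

Let's put the effect and the scatter on one scale. A 20% fall is about 0.3 PCR cycles, while a fourfold spread is two cycles, implying a standard deviation of roughly 0.65. With ten mice per group, we get a treated-to-control ratio of 0.8 with a rough 95% interval of 0.5 to 1.2. Triplicate wells cannot reduce variation between animals, and three organs from the same mice are not three independent confirmations.

Could the labelled tubes matter? We have an instrument readout, so bias would need a route, such as processing groups separately or selectively excluding samples. That could move a mean by a few tenths of a cycle, but nothing here suggests it happened. To hide a large effect, it would have to shift results by around a cycle across three organs, which is unlikely with common thresholds and all mice included. Our reading is uncertain with or without it.

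We should also ask whether the assay suits old tissue. Relative qPCR works best with a reasonably abundant target and a stable reference in comparable cell populations. Here p16 is scarce and comes partly from patchy immune infiltrates, and β-actin can change with age. That adds scatter and limits what we can say about senescent cell numbers. However, the main comparison is between mice of the same age, and a clear rise over the young reference would show that the assay detects the ageing signal.

We should report this as inconclusive: it does not demonstrate that BPTES lowers p16, and it excludes neither no effect nor a moderate reduction. Next we should choose the smallest worthwhile effect and a primary endpoint. For 80% power, detecting 20% needs roughly 65 mice per group, whereas detecting 40% needs roughly 13 to 15. Any repeat should use coded samples, a second reference gene, evidence of glutaminase inhibition in tissue and an independent senescence measure.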